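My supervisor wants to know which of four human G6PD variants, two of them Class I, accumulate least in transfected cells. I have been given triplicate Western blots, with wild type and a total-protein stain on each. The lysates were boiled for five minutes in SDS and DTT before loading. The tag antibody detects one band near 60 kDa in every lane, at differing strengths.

Could persistent dimer mislead me? That happens with unboiled samples, where functional G6PD gives roughly 70% monomer and variants with faulty structural NADP+ binding retain slow, defective dimer. There I would score each dimer band's lane fraction and, since labs' findings vary, check against activity. These lysates were boiled and reduced, however, so the single band represents the whole extracted pool. Ordinary densitometry will do. I'll confirm the signal is unsaturated, subtract background, normalize to total protein, and compare with wild type. A weaker band means less protein accumulated.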